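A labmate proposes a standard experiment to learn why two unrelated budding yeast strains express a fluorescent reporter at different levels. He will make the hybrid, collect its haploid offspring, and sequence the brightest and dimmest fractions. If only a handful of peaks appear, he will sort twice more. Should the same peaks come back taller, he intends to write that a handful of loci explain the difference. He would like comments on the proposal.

A peak in pooled data reflects the net effect of a block of linked alleles. Sorting again leaves those blocks intact, so seeing the same peaks grow says little about how many loci exist. In budding yeast reporter mapping, three meioses turn up considerably more loci than one. Two more sorts can add some weak loci, but they leave that deficit standing.

He should give recombination first claim on his time. After sporulating the hybrid, he should set aside some progeny, mate the other spores overnight on YPD, and continue to a third meiosis without choosing cells by brightness. Not every lab sees the same improvement, which is why the reserved progeny should be sorted and sequenced alongside the final population. Each needs 100,000 cells from both 5% tails of size-corrected fluorescence, with a random sort for estimating false discoveries.

He should anticipate clearly more peaks from the later generation at the same false discovery rate, and redirect effort to sorting or replicates only if they fail to appear. I recommend adding the two cycles and dropping the claim that peaks count loci.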